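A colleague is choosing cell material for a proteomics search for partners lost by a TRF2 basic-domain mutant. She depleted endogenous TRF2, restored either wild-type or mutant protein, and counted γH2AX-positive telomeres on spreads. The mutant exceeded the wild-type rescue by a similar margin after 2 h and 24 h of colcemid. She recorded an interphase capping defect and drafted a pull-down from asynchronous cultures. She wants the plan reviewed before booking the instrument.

The booking should wait until she has scored untreated interphase nuclei, because she may be about to sample the wrong cell-cycle stage. Her reading assumes that mitotic deprotection takes its usual four hours or so. One substitution in TRF2 can apparently shorten that wait, so her entire early excess could be mitotic. Asynchronous lysate, with only a few percent mitotic cells, could then miss the relevant interaction.

She should count damaged telomeres in about 45 nuclei per line in each of three replicates, covering control, knockdown plus vector, and both rescues. Knockdown must raise the count and wild-type rescue must lower it, or a negative result means little. She should then calculate mutant minus wild-type rescue separately for nuclei and for each spread time. Nuclear counts cannot be subtracted from spread counts, since detection differs.

If the nuclei show an excess, interphase material is justified. If they are normal, the raised 2 h count indicates accelerated mitotic deprotection, and she should enrich for mitotic cells. Unstaged nuclei could hide a brief late-G2 defect, so scoring G2 cells is worthwhile before an expensive run.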